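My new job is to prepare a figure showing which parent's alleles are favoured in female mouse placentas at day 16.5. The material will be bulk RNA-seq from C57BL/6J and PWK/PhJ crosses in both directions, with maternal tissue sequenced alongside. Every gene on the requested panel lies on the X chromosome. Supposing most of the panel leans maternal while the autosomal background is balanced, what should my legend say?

I should describe that pattern as the normal silencing of the paternal X. Mouse placenta inactivates the father's copy, so a broad maternal lean along this chromosome is expected in females.

I would hold back if I were claiming new maternally expressed genes on autosomes. In late placenta, such candidates can pass correction and filtering while probably reflecting the mother's own cells, and they stay unresolved until the bias is shown to be fetal. My panel is entirely X-linked, however, and the claim concerns a chromosome-wide pattern with a known cause. RNA from the mother would not single out one chromosome and leave the others balanced.

For each gene, I will take the PWK allele fraction when PWK is the mother and subtract the fraction when PWK is the father. I will apply the routine maternal-tissue correction, then plot the scores by position along the X, with the autosomal median as a separate reference line.

The legend will say that the maternal bias reflects imprinted inactivation of the paternal X.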